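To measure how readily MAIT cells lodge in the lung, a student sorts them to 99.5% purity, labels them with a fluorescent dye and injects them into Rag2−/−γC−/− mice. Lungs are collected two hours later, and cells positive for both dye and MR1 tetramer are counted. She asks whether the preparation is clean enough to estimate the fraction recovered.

The ratio of contaminants to MAIT cells across the graft equals the starting ratio multiplied by their relative growth. Over weeks, that multiplier becomes large enough to justify a short, early anti-CD4 and anti-CD8 course, which largely spares the eventual MAIT subsets.

Two hours allows essentially no division, so the multiplier is one and contamination stays near 0.5%. The sort is sufficient without antibody treatment. Calculate recovery as usual, dividing the number of labelled, tetramer-positive lung cells by the number of MAIT cells injected.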